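Counting lung bacteria two weeks after infection is supposed to show whether an antibody protects mice against tuberculosis. In mice given human antibody receptors, however, untreated counts can already be low then, for unknown reasons, so protection may be harder to detect.

Growth measurements in the nominally wild-type yeast X-33 also start from a shifted baseline. A defective enzyme slows it unless histidine is supplied, so its top rate is underestimated. Each stock leaves its own mark on the readout.

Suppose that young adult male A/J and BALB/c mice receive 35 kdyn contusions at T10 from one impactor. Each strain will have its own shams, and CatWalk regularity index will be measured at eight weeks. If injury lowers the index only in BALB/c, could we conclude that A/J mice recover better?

The comparison assumes that both stocks begin with room to decline, yet an inherited trait can use up that room. Like the low bacterial count or the slow yeast, A/J coordination is depressed from the outset, with regularity near 50% and abnormal print positions. This probably masks the contusion, and the conclusion would be backwards, since A/J mice recover worse in the open field.

Outcomes must be chosen strain by strain. Keep regularity for BALB/c. For A/J, the deficit appears mainly in girdle support, the percentage of time on only the forepaws or only the hindpaws, and secondarily in four-paw support. Confirm these locally, test them two-sided against same-strain shams, and check walking speed and Basso scores before ranking recovery.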